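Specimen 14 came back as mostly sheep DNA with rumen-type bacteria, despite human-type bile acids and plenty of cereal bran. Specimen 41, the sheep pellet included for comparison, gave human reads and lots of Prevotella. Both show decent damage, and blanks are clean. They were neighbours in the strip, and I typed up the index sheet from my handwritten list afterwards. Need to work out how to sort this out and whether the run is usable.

Most likely I swapped 14 and 41 when typing the index sheet. The results are reciprocal, the numbers are easily transposed, and the bile acids and bran independently say that 14 is human. The other candidate is a physical swap of neighbouring tubes or index primers. Either way, the run is probably usable, though damage and clean blanks say nothing about identity.

First I'll compare the typed sheet with my handwritten list, the strip positions and the primer records, checking every row. If the typing is wrong, I'll keep the original, correct a copy, demultiplex again and record the change. That needs no new sequencing.

If the records agree, I'll test both original extracts with short human and sheep mitochondrial PCRs. If extract 14 is human and 41 is sheep, the swap happened during library preparation or indexing. If the extracts are reversed too, it happened earlier, so I need to check the bags against the specimen photographs and confirm that the DNA, lipids and microscopy came from the same piece.

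I should also check each library for the other's profile. A clean swap can be relabelled, but substantial mixing would suggest carryover between wells and mean remaking both. A little sheep DNA in the human specimen could just be dinner, so rumen bacteria are the better warning sign.

If I can't trace the error, I'll extract fresh subsamples of both and sequence them shallowly, rather than relabel just because the results would fit. Those two stay out of the analysis meanwhile, and the rest can go ahead provided their indices and expected hosts check out. Next time I'll print the index sheet beforehand, photograph the strip and keep comparison animals in a separate one.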